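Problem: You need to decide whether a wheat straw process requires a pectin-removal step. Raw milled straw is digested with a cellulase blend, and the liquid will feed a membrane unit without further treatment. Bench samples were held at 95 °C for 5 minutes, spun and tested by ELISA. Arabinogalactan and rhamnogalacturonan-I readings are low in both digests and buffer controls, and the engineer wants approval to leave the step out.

Collect fresh samples and stop them on ice, without heating, before approving anything. Even a short hot stop can strip much of these two signals from the liquid of un-pretreated straw, probably because the glycans fall out with attached proteins. Your controls were heated too, so their agreement offers no reassurance. The membrane will receive unheated liquid.

After 5 minutes on ice, centrifuge at 4,000 × g for 15 minutes at 4 °C. Use a low-binding 0.2 µm filter on the cold supernatant, snap-freeze aliquots and keep them at −80 °C. Thaw on ice and coat at one common dilution. Avoid boiling even the clarified liquid, which probably remains vulnerable.

Run replicate no-enzyme straw controls both with and without heat, plus enzyme-only blanks. The effect has been little explored across tissues and buffers, and no factor exists for repairing old readings. Keep those readings only where the two control sets agree within replicate variation. Otherwise, base the removal decision on the unheated samples.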